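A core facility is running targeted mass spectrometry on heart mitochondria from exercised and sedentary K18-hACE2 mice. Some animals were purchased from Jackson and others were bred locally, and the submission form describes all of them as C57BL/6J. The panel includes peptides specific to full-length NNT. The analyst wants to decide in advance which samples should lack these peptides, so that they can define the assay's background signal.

Start from the signal. These peptides require full-length NNT, which requires at least one intact Nnt allele. C57BL/6J supplies deleted copies, but this line's founders also had SJL/J ancestry, which supplies intact ones. A heterozygote backcrossed to C57BL/6J passes its intact copy to about half its pups, so carriers can persist under an unchanged label, including in purchased mice.

It follows that the form cannot predict the signal. Type each animal by PCR for both alleles, expect the peptides in carriers, and define background using only deletion homozygotes. Otherwise, real protein may be subtracted as noise.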